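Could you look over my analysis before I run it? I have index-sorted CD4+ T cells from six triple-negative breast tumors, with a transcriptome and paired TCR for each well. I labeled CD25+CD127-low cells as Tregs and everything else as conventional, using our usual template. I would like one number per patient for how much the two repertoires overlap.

Your "everything else" includes CD25+CD127+ cells. In breast tumors these can resemble activated Tregs and share many Treg clones, so calling them conventional can inflate your number. Use the index data to separate them from the CD25-negative cells. Evidence for this pattern is limited, so compare FOXP3, CCR8, LAYN and CTLA4 across the three groups in each tumor. Then report three Morisita–Horn similarities per patient, one for each pair, plus the clones common to all groups. Keep your original split only as a sensitivity analysis.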